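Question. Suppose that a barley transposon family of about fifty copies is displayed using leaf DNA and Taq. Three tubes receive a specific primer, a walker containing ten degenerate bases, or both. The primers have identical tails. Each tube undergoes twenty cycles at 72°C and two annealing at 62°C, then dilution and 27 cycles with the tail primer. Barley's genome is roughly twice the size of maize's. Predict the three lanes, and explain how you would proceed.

Model answer. The possible products differ in how many low-probability steps their formation takes. Yield is the number of opportunities multiplied by the chance of completing every step, so a class needing a coincidence can be plentiful on paper and scarce in the tube.

Barley offers an enormous number of paired walker sites, which tempts one to predict identical, crowded lanes wherever the walker is present. However, any one walker variant is extremely dilute, and has just two cycles in which to anneal. Background probably scales with the square of a small priming probability. Junctions scale with its first power, and also benefit from twenty rounds of linear copying. Dismissing the bands as genomic noise would thus throw away the flanks.

The prediction is discrete junction bands with both primers, and at most faint smears with either alone. This pattern holds for a maize transposon family, but support is narrow, and barley needs checking. If the lanes look as predicted, clone several bands and confirm that known sequence continues past the primer into a flank. Bands from the specific primer alone would suggest inverted copies or mispriming. Bands or a heavy smear from the walker alone call for adjusting the main control on specificity, the number of permissive cycles. Reduce it from two to one, and turn to nesting only if background persists.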